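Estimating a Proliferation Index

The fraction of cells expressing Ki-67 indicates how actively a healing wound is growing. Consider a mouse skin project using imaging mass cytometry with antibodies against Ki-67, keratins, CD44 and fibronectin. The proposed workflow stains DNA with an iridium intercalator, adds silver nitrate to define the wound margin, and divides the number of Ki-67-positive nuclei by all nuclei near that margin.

This index depends on a correct denominator, so stain without silver. Even 10 µM silver nitrate applied after iridium can generate flakes bearing both metals. Counted as Ki-67-negative nuclei, they would make proliferation appear too low, and dropping the silver channel would leave them in the count.

Define the margin with keratins, CD44 and fibronectin. Clip each well-stained channel at its 0.5th and 99.5th percentiles, rescale it from zero to one, and average the results. Segment with that composite plus iridium before calculating the positive fraction.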